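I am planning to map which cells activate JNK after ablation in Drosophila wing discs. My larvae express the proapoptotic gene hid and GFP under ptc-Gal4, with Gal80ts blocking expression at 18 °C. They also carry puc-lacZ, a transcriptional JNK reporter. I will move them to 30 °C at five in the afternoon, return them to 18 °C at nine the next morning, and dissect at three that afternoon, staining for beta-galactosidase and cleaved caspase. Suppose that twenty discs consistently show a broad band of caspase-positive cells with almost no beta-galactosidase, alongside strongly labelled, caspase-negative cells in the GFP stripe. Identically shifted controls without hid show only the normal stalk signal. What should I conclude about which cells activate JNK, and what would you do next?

The tempting reading is that survivors activate JNK while dying cells do not. But suppose every cell expressing hid activated it. To show this, puc-lacZ needs time for transcription and translation, and caspases shut down protein synthesis. Cells that died quickly would stay blank, while those that resisted would accumulate beta-galactosidase. That gives exactly your picture, in twenty discs or two hundred.

Can anything in the design separate these accounts? The controls without hid rule out the temperature shift as a sufficient cause, but they contain no dying band in which to test the reporter. Beta-galactosidase is stable, so you might expect corpses to retain evidence of earlier activity, but only if they made enough before dying. You dissect 22 hours after induction begins, when some may have been dead for many hours. Even GFP in the corpses would not settle it, because GFP production starts alongside Hid, ahead of any response to it.

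The labelled cells are ambiguous too. Being in the GFP stripe, they have probably expressed hid themselves, so they could be responding to their own sublethal caspase activity as well as to dying neighbours. I am drawing here on the known ability of the initiator caspase Dronc to activate JNK in flies. That also makes me reject the obvious fix of adding p35, since it creates undead cells with sustained JNK signalling and could manufacture the result.

What would separate the accounts is an earlier readout that needs no new protein. If doomed cells activate JNK, it should appear in intact cells as cleaved caspase first rises. If only survivors do, those cells should stay negative while their neighbours become positive.

I would therefore conclude with confidence that surviving stripe cells have activated the reporter, and leave the dying cells' status open. Next, fix discs every two to three hours from the start of the shift, staining for phosphorylated JNK and cleaved caspase. Because that phospho-antibody staining can be unreliable, include ablated discs lacking the JNK kinase Hemipterous to establish which signal is real.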